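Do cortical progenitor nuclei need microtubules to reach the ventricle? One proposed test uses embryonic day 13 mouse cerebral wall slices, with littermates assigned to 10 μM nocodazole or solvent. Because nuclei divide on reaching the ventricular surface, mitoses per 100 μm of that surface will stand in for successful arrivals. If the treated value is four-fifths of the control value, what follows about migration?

N mitoses along length L give density D = N/L. Hence, for treated (t) and control (c) sections:

Nt/Nc = (Dt/Dc) × (Lt/Lc).

Nocodazole lengthens these slices' apical surface about 1.2–1.3-fold, so constant N already yields roughly four-fifths. Labs' findings differ, so obtain Lt/Lc yourself by tracing between shared landmarks in your matched, counted sections. Multiplying Dt by it is a workable correction, though only along that axis.

If your ratio is 1.25, then 0.8 × 1.25 = 1. That wouldn't prove migration intact, but you should reject this drop as evidence of blocked migration.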